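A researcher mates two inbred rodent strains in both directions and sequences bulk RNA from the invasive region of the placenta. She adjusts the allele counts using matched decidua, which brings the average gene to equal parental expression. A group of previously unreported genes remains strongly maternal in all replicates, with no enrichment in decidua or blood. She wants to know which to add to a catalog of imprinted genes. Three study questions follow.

The new genes are all maternal, and they come from tissue that grew directly against the mother's cells.

**Question 1. Why do her controls leave contamination plausible?**

Her reference averages the entire decidua, whereas her sample carries mainly the thin maternal band adjoining trophoblast. A gene specific to that band looks modest in the reference, so too little is subtracted even when average genes balance. If the band supplies a fraction f of a biallelic gene's RNA, the maternal share is (1 + f)/2. Thus f = 0.7 gives 85%. Replicating or reversing the cross reproduces the error, because those cells always carry the mother's alleles.

**Question 2. How should she narrow the candidates?**

For each autosomal gene, she subtracts one strain's allele share under paternal inheritance from its share under maternal inheritance. She calculates r, the ratio of matched decidual to placental expression, estimates contamination c from bias ≈ c × r in expected biallelic genes, and deducts c × r from each unadjusted score.

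She retains significant, replicated biases of magnitude 0.4 or greater, removing genes with r over 3 and blood-enriched novel genes. Novel maternal genes must also pass a tougher threshold, such as 0.7, at her highest c.

She then compares survivors with validated genes. A large maternal excess with little neighboring parent-specific methylation is a warning, though imprinting can be independent of methylation. Paternal bias cannot arise from maternal cells, and maternal X-linked expression is expected here.

**Question 3. What would justify a catalog entry?**

She needs evidence from fetal cells themselves. First she localizes each transcript in situ. Expression in the maternal band prevents interpretation of the bulk ratio, and additional trophoblast expression does not rescue it. Then she tests allelic bias using trophoblast cultures, genotype-confirmed fetal cells, or embryos transferred to genetically distinguishable recipients. Until then, she excludes these genes from imprinting analyses and reports a maternal tissue bias that either interface cells or imprinting could explain.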